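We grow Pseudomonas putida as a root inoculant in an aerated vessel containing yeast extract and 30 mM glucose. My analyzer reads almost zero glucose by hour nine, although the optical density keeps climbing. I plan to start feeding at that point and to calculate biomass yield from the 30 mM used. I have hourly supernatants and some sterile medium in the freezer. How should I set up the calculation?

Base both the feed time and the yield on glucose plus its oxidation products. P. putida can turn glucose into gluconate and 2-ketogluconate, which accumulate outside the cells. Your analyzer can therefore read zero while most of the sugar carbon is still available.

First, quantify all three compounds in the sterile medium and supernatants, using proton NMR with an internal standard. Do this for any replacement strain too, because a genome without an annotated glucose dehydrogenase does not rule out conversion.

Next, call their summed concentration S, in mM. Net sugar carbon consumption is 6 × [S(0) − S(t)] mmol/L. If the two acids totaled 20 mM at hour nine, consumption would be 60 mmol/L, whereas glucose alone would suggest 180.

Then plot the compounds and their sum beside growth for replicate runs. If feeding should begin at sugar exhaustion, choose the time when S approaches zero.

Finally, calculate yield using the fall in S, remembering that yeast extract also supplies carbon and that some consumed carbon is respired.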